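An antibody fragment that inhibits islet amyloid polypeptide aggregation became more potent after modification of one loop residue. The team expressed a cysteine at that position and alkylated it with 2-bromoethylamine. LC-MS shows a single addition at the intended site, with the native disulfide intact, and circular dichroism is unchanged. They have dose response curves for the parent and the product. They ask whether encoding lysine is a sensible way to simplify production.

Start by following the alpha carbon through the reaction, because its fate determines whether the modified and encoded proteins have comparable backbones.

1. Translation installs cysteine in the L configuration. The precursor therefore begins as a single stereoisomer.

2. That configuration would be lost if the residue were converted to dehydroalanine, whose alpha carbon is planar. Adding a thiol would then give a D/L mixture. With such a product, a gain might depend on the D epimer or a rearranged loop, and lysine could fail to reproduce it. Evidence for that failure is limited, but it warrants retaining the chemistry until a direct comparison supports switching.

3. This team used 2-bromoethylamine. Alkylation forms a bond at the cysteine sulfur and breaks none at the alpha carbon. Although the side chain is the same one that cysteamine addition would give, the residue stays L throughout.

4. Encoded lysine is also L. The two proteins thus share backbone configuration, positive charge near neutral pH and approximate side chain length. They differ by a sulfur in place of a methylene group, which slightly changes geometry and amine basicity.

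5. It follows that no D epimer can be responsible for the improvement. Lysine is the reasonable replacement, and there is no epimer ratio to investigate or control during production.

The team should go ahead in the ordinary way. They should introduce the lysine codon, express and purify the fragment, and confirm its mass and folding. They should then run their usual aggregation dilution series with the parent and alkylated product as references, as they would for any new construct, since even a conservative replacement can alter potency. Once that routine check confirms the activity, they can produce the lysine version and drop the alkylation step.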